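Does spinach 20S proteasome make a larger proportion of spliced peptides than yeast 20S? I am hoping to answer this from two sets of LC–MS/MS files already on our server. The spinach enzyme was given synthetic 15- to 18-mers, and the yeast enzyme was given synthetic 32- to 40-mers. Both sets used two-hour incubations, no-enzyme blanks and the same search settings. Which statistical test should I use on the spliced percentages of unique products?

Your spinach substrates are much shorter, which alone could raise their percentage. Short substrates yield proportionally more products retaining an original end, and those are typically about half spliced, versus roughly an eighth of internal products. These levels may differ in your species, so calculate both fractions, counting ends in either splice partner. Compare within classes, resampling whole substrates, and ideally give both enzymes identical peptides.

Beforehand, exclude products sharing junctions with faulty precursors in undigested stocks, because blanks miss digested impurities. Verify key products using independently synthesized substrate.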